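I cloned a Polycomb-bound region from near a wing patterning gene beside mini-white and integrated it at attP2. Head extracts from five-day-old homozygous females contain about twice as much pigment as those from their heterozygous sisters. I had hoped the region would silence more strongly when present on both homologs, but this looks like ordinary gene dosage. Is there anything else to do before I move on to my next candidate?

Measure the empty reporter at attP2 first. Depending on the site, mini-white alone can give far more than double the pigment in homozygotes, so your doubling could conceal pairing-sensitive silencing.

Extract pigment from both zygosities of both lines, matching age and sex. Divide your test line's heterozygote/homozygote ratio by the empty reporter's, carrying through all four uncertainties. A score clearly above 1 indicates pairing-sensitive silencing. If the control rises sixfold, your region scores 3, whereas if it doubles, your region scores 1. Until you have that control, leave the question open.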